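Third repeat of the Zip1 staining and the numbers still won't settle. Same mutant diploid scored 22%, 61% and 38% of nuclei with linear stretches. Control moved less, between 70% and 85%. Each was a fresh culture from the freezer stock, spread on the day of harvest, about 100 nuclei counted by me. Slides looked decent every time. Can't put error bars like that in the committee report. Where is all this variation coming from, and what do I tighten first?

Most likely your cultures are at different stages of meiosis when you harvest. A mutant with delayed synapsis may still be climbing steeply while the control has plateaued, so an hour's drift affects it much more. Counting 100 nuclei explains only about ten percentage points either way.

Tighten the pregrowth first. Check respiration on YP glycerol, start from fresh single colonies, and fix the presporulation time, starting density and temperature. For SK1, about 13 to 14 hours in YPA at 30 °C, then sporulation at an OD600 near 2, is typical. Shake hard in flasks a tenth full. Spread at 4, 5, 6 and 7 hours alongside the control, and follow divisions by DAPI to identify poor cultures.

The other candidate is scoring drift, since short stretches are borderline calls. You can test that today by blinding and rescoring all three sets with a fixed minimum length. If the numbers converge, it was scoring. If they don't, suspect the cultures. A Red1 or Rec8 costain will also exclude cells that never entered meiosis.

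If it still varies, compare Red1-positive nuclei at each strain's peak. An ndt80 deletion can also steady the timing, but if your mutant makes few double-strand breaks, prolonged arrest may let synapsis catch up and hide the defect, so run unarrested cells alongside. For the report, show the three experiments as paired points. The mutant is below the control every time, even though the size of the defect is unsettled.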